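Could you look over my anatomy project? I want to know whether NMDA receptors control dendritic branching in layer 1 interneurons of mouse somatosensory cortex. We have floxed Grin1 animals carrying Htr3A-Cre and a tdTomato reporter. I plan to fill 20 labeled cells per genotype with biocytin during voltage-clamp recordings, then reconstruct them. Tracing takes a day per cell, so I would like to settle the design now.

Measure each cell's evoked NMDA/AMPA ratio before tracing it, or cells with working receptors may dilute your result. In hippocampal neurogliaform cells, this driver eliminates synaptic NMDA current in only around a quarter, and half stay above 1. Nkx2.1-Cre removes it almost entirely, so the allele guarantees nothing.

Cortex may differ, so begin with a pilot. Set your cutoff at the bottom of the age- and lineage-matched control range, then divide 20 by the fraction of mutant cells below it to budget your fills. Trace cells above the cutoff separately, as controls from the same slices.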